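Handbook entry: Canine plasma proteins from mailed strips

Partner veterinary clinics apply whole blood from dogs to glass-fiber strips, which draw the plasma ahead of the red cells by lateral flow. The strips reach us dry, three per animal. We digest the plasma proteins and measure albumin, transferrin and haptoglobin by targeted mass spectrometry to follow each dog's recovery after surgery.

1. Discard the first 5 mm past the red cells. Although it looks clean, it can yield nearly double the protein per area of the remaining plasma.
2. Extract the 5 to 20 mm stretch whole, because recovery keeps declining gently and punches would vary with position.
3. If proteins shift together between replicates, multiply responses by mean total protein divided by that strip's total. Keep raw values, since scaling across dogs erases real differences.
4. Confirm these distances with consecutive 5 mm sections before routine use, because they rest on limited human data.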